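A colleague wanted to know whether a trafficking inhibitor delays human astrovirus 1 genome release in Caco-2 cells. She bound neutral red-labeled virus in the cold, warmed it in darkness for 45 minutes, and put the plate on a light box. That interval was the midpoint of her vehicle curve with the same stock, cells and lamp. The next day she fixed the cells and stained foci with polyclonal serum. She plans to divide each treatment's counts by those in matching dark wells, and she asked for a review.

A hasty verdict would see astrovirus and polyclonal serum and wrongly move her interval to two hours. By then most control genomes would have been released, and a modest delay could be hidden.

Such a long interval is appropriate when neutralizing serum stops entry into living cells. Escape from antibody can lag well behind genome release, even though uptake happens first, and its timing depends on the reagent. Borrowing a genome release time for that design can leave the controls almost blank.

Here the serum touches the cells only after fixation, so it has no influence on which virus survives. Light is the stopping agent, and she has already calibrated it with her own virus and cells.

She should proceed at 45 minutes. For each treatment, she divides foci in illuminated wells by foci in dark wells and compares that fraction across independent repeats. The usual control, illumination at time zero, should leave very few foci. A lower fraction with inhibitor than with vehicle supports delayed genome release, and no antibody time course is needed.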